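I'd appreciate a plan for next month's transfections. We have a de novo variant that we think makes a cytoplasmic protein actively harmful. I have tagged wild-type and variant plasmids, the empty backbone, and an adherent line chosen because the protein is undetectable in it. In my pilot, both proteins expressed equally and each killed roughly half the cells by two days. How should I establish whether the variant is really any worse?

Start with why wild type kills. Your line may express a paralog with the same function, so that added wild type creates a harmful excess. A variant that kills by another route would then look no worse, however often you repeated the pilot.

1. Measure paralogs that share the protein's function or bind it. Pursue knockdown only if one is appreciably expressed.
2. Give cells control or paralog siRNA, at a dose that keeps backbone-transfected cells healthy.
3. A day later, transfect each group with backbone, wild type or variant. This six-way comparison is the essential step.
4. About two days on, read viability and caspase activity. Blot for depletion and equal expression.
5. Normalize to backbone within each siRNA group, and test the construct-by-siRNA interaction across independent experiments.

Look for knockdown to spare wild-type cells while variant cells keep dying. That favors a toxic gain of function, since an inactive protein should behave like backbone. If both still kill, check depletion and titrate expression.

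This masking has little direct evidence behind it, so verify with a second siRNA, then in patient cells and corrected controls.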